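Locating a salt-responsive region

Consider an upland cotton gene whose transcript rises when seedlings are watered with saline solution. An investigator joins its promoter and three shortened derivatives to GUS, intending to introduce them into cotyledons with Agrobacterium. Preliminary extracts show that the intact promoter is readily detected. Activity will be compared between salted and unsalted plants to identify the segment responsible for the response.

It is tempting to maximize expression, but infection can activate a stress promoter before any salt is applied. The raised baseline then conceals the response under investigation.

The bacterial strain largely sets this balance. In cotton cotyledons, LBA4404 produces on the order of ten times the GUS activity of GV3101 and four times that of EHA105, making it the first choice when detection is the obstacle. It also elicits the greatest wound response. Silwet L-77 likewise increases both expression and wound transcription, whereas dilute Tween 20 assists expression with little added stress.

For the salt experiment, therefore, deliver every construct in EHA105 with 0.01% Tween 20. Assay at least three seedlings per construct and treatment, subtracting the activity of a promoterless EHA105 control. Because the strain differences are not firmly established, monitor infection stress directly: measure GhWRKY40 relative to GhUBQ7 in inoculated and untreated seedlings, and calculate induction as 2^(−ΔΔCt). Should the implicated segment contain W-boxes, repeat that comparison under still milder conditions before attributing its effect to salt.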